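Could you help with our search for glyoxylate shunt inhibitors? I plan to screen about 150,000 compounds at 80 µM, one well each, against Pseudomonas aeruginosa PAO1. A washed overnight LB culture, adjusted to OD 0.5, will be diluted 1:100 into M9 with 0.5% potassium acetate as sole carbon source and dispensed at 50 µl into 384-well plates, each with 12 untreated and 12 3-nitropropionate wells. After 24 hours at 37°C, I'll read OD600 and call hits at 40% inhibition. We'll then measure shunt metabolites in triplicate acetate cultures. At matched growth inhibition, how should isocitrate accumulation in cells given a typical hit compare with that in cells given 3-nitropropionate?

The obvious expectation is that a hit will resemble 3-nitropropionate. Growth on acetate requires the shunt, and inhibiting isocitrate lyase should raise isocitrate, to the extent that isocitrate dehydrogenase doesn't drain it away.

But that assumes your hits mostly inhibit the shunt, and the screen only asks whether cells grow. At 80 µM, compounds that disrupt membranes, chelate metals or block respiration, translation or biosynthesis will also score. The shunt offers two enzymes among hundreds needed in this medium. Single wells add noise too: even a 0.1% false positive rate gives 150 hits. Your plate controls show that the assay detects inhibition, but say nothing about its cause, and matching growth inhibition later won't make the mechanisms alike.

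Before measuring metabolites, retest hits in replicate dose responses on acetate and, in parallel, on M9 with glucose or succinate, where the shunt is dispensable. Keep those that are much more potent on acetate, then test them against purified isocitrate lyase and malate synthase, since blocking acetate uptake or activation would also look selective.

As the plan stands, expect a typical hit to cause little or no isocitrate accumulation compared with 3-nitropropionate, because it probably won't be a shunt inhibitor.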